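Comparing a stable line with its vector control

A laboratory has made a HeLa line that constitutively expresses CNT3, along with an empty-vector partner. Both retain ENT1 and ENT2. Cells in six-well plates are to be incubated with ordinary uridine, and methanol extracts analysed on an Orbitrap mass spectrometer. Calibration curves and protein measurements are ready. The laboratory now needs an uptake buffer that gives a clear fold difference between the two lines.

Choose the buffer's inhibitor from measured ratios. Dipyridamole seems the natural choice because it blocks both equilibrative transporters, but it can raise the control proportionally more than the CNT3 signal, costing perhaps half the fold difference. The Orbitrap cannot distinguish added uridine from the cells' own, which may accumulate when its exits close. That explanation is unproven, and the effect needs checking in HeLa cells.

Give both lines 10 µM uridine for 10 minutes, in triplicate, with no inhibitor, 50 nM nitrobenzylthioinosine (NBMPR), or 5 µM dipyridamole. Include uridine-free blanks for every condition. Wash four times with ice-cold buffer, extract, and normalise to protein.

Divide the CNT3 signal by the vector signal for each condition and keep the one with the widest ratio. NBMPR, which blocks only ENT1 at this concentration, is the best starting choice. A blank that rises with an inhibitor suggests retained cellular uridine. Do not subtract blanks before dividing, because the small remainder makes ratios unstable. Repeat the comparison for each new substrate, since gemcitabine can favour dipyridamole.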